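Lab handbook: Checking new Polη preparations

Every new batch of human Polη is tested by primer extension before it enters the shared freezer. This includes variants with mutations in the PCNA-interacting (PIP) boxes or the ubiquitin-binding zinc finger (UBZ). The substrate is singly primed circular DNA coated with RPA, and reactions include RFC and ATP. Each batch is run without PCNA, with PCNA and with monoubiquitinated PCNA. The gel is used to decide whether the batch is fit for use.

1. List the remaining motifs before judging lanes. With no PIP boxes, expect both clamps to reduce extension, apparently because loading obstructs the primer end. The UBZ needs at least one PIP box to stimulate, so requiring unchanged or partly rescued extension rejects good batches.

2. Start with 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC, 20 nM PCNA trimer, 50 mM NaCl and 10 mM magnesium chloride for 10 minutes at 30°C. Other protein ratios may change the inhibition.

3. Compare no-PCNA activity with a reference batch, because this lane reports catalysis. It must be strong enough to reveal a decrease.

4. Divide each clamp lane's fraction of primers extended beyond a fixed length by the no-PCNA fraction. Wild-type ratios above one confirm loading.

5. Accept a triple PIP mutant with normal basal activity and both ratios below one. Equal lanes call for checking loading and saturation. Stimulation suggests a mix-up or contaminating polymerase.

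6. Set numerical limits from replicate verified batches, because the supporting evidence is limited and qualitative.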